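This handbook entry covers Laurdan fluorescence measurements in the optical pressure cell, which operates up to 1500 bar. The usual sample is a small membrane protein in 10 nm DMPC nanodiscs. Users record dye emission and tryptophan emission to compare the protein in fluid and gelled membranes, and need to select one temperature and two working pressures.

1. Include the protein when estimating the transition. It can add 600–650 bar, comparable to lowering the melting point by 10 °C, so pure-DMPC settings may leave both measurements in fluid lipid. Use P ≈ 60(T − 25) + 625 bar, only for 25–35 °C.

2. Start near 27 °C, because this places the predicted midpoint halfway through the cell's range.

3. Scan loaded and empty discs in 100 bar increments with 15 minutes of equilibration. Find the inflection in Laurdan generalized polarization, which rises on gelation. Measuring both matters because the starting offset rests on one protein, and yours could differ in size or direction.

4. Repeat at a warmer temperature, then with a low-melting unsaturated lipid. True gelation moves to higher pressure in the first control and disappears in the second.

5. Pick pressures on either side of the loaded-disc transition, since empty discs can gel while loaded ones remain fluid.

6. Report the upper condition as outer-lipid gelation. The dye signal averages across the disc, and simulations suggest that the protein's nearest two shells stay disordered.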